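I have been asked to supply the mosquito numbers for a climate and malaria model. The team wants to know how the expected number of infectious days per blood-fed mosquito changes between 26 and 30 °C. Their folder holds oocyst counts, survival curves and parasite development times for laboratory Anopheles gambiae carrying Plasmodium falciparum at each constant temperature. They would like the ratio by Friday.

Infectious days are the sum over days of survival, S(t), multiplied by the infectious fraction. I could let that fraction rise to oocyst prevalence, but that assumes every established infection reaches the salivary glands. Above 28 °C many never do, so faster development could make warming look favourable while infectiousness actually collapses.

I therefore need the sum of S(t) × O × C × F(t). O is oocyst prevalence, C is the probability that an oocyst-positive mosquito ever becomes gland-positive, and F(t) is the share of successful infections that have finished developing.

The folder gives me nothing on C, so I will borrow it: nearly one at 26 °C and roughly one in seven at 30 °C. That alone cuts their ratio about sevenfold. Early losses are not counted twice, because C is conditional on having oocysts.

I will propagate uncertainty in both O and C. The hot value rests on thin laboratory evidence, so I will recommend checking it with gland dissections, and remeasuring it before anyone models wild mosquitoes under fluctuating temperatures.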